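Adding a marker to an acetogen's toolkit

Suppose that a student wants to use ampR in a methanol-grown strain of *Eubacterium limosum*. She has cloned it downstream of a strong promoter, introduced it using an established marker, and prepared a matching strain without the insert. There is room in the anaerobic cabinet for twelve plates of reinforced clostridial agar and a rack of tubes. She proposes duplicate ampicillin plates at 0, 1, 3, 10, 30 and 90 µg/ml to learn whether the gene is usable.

Most of those plates would be better spent on carbenicillin. In this organism, ampR may offer no advantage on ampicillin agar while allowing selection with the related drug. Carbenicillin is the more stable compound, although that is not an established explanation.

Spacing matters as much as the choice of drug. Expect a selective range of only about 15–25 µg/ml. Her threefold series jumps over it, and the customary 50–100 µg/ml would suppress both strains.

A better allocation is seven carbenicillin plates at 5, 10, 15, 20, 25, 30 and 35 µg/ml, four ampicillin plates at 0.5, 1, 5 and 10 µg/ml, and one without antibiotic. She should streak both strains on each and look for doses at which only the marked half grows. The tubes allow a parallel titration of both drugs, since even ampicillin resistance can appear at low doses in broth.

These ranges are approximate and may not hold across strains. She can check hers by selecting new transformants, probably at 20–25 µg/ml carbenicillin, including a no-DNA plate and verifying plasmid carriage. Every conclusion should name its drug and medium.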